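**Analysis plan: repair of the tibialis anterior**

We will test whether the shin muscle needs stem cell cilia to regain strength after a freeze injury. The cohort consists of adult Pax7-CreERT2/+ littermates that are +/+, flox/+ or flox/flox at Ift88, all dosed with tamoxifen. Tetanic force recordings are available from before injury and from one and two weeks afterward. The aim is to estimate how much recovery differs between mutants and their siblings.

We will restrict the reference group to +/+ mice. Removing even one Ift88 allele from adult muscle stem cells can compromise their cilia and muscle repair, so adding flox/+ animals would pull the reference toward the knockouts and conceal part of the effect.

The primary contrast will be +/+ minus flox/flox, using force relative to individual baseline. Because support for the single-allele deficit is slim, we will estimate it in this muscle as (reference − heterozygote)/(reference − knockout). Heterozygotes will remain separate even if their deficit is not statistically significant.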